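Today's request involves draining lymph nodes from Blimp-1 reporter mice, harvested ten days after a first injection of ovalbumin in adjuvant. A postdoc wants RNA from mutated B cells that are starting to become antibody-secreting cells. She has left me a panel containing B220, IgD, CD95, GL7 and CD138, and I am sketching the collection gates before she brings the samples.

GL7 seems to fade as Blimp-1 climbs, so demanding high GL7 could remove her more advanced cells. Dropping the marker altogether could let in unmutated ones. I will display GL7 against the reporter within B220-positive, IgD-low, CD95-positive cells and take all GL7-positive reporter-expressing cells. Among those with little or no GL7, I will take only the bright ones, since the dim ones are likely germline. This pattern rests on limited spleen work with another antigen, so I will first sequence antibody genes from each fraction, rejects included, to confirm it in nodes.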